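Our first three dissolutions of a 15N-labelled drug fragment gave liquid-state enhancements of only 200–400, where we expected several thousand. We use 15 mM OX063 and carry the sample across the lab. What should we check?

My best bet is relaxation during the carry, since low field and dissolved radical can drastically shorten 15N T1. Check in this order:

- Repeat in a magnetic carrier (at least 10 mT), moving as quickly as possible. A large gain points to transfer loss.
- Dissolve in degassed D2O with 0.1 mM EDTA, favouring the unprotonated form. An attached proton can cut T1 to seconds. Pyridine-type nitrogens, as in nicotinamide, may relax quickly even well above their pKa, despite D2O or a carrier. For those, try ordinary water at pH 12 to 13 if the fragment tolerates it. This doesn't always help, so compare with your usual buffer.
- Confirm the microwave optimum for 15N and allow two to three hours, as build-up is slow.
- Freeze a test drop. If it turns cloudy, add more glycerol or DMSO.

Measure T1 with 5 to 10° pulses, and check that your thermal reference is fully relaxed. If T1 is below your transfer time, use direct injection or an unprotonated label site.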